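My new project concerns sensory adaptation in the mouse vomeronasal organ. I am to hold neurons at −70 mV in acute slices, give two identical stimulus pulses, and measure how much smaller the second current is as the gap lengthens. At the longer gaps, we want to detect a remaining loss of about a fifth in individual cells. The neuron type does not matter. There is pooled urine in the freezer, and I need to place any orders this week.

Urine at 1:100 yields just a few picoamperes, whereas 10 nM 17β-estradiol 3,17-disulfate (E1050) can yield around 500 pA in responsive apical neurons. Losing a fifth would be barely distinguishable from noise with urine, but would mean about 100 pA with the steroid. So I will order E1050 and allow time for screening, since perhaps one cell in ten responds, possibly fewer than one in a hundred. For each pair I will calculate 1 − second peak/first peak. Evidence for that amplitude is thin, so I will first confirm it in our mice.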